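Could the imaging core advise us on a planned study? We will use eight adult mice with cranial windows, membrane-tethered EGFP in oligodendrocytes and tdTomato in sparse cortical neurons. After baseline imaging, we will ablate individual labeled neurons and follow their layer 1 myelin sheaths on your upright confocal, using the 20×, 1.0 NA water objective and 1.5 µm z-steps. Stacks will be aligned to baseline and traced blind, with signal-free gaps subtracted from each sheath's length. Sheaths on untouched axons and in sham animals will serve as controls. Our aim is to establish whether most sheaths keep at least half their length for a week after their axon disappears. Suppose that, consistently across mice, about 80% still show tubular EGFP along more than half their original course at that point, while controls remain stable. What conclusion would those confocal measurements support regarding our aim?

The quantity you need is length along a known path, and internodes are typically tens of micrometers long. I expect a 1.0 NA water objective with 1.5 µm steps to measure that comfortably in layer 1 under a clear window. It won't resolve myelin wraps, and membrane-tethered EGFP marks loose oligodendrocyte membrane too, but your aim doesn't depend on compaction.

I next wonder whether something else could look like a surviving sheath. EGFP travels with the membrane when microglia engulf it, so debris might remain briefly visible. However, that material should round up and dim in acidic compartments, making it a poor mimic of a tube along the original course. Subtracting gaps also stops a row of fragments from counting as a full sheath. A neighboring sheath could blur into the trace at a crossing, but it would have to follow the same three-dimensional path over a long distance to change the score. I can't see that explaining 80% of aligned, blindly traced sheaths.

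The ablation could damage nearby tissue, and repeated imaging could bleach the label or injure cells. Stable untouched and sham sheaths argue against these problems, which would in any case tend to reduce apparent survival. Ablation also cuts off the supply of tdTomato and may let some leak out, so I consider whether an axon could merely go dark. The protein is stable, though, and distant branches should ordinarily stay visible until they fragment and clear. Its loss is a reasonable marker of axon disappearance, even if it cannot exclude tiny remnants inside a sheath.

Finally, sheaths on one axon or in one animal aren't independent, but a figure near 80% repeated across eight mice is well clear of one half and cannot come from one unusual animal.

I would be confident concluding that most of these layer 1 sheaths retain at least half their length, as tubular oligodendrocyte membrane, for a week after their labeled axon disappears. That answers your aim, and I would go ahead on the confocal as planned.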